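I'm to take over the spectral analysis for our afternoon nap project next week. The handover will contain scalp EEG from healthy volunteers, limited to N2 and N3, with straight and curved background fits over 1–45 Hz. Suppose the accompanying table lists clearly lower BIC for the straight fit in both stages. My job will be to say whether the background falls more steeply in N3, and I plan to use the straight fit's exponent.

The standard move is to compare straight-line exponents, and its weakness is that a line laid over a bent spectrum mixes steepness with the position of the bend. That matters in intracranial sleep recordings, where the line separates N2, N3 and REM while a knee model's exponent barely moves. If I were using a knee model on those data, I would compare knee frequencies and list both exponents too.

What will I actually have? These are scalp recordings, and only N2 and N3 are involved. The straight model fits those stages better at the scalp, and the BIC table would already say so for these volunteers. The choice of model is therefore made, and I have no reason to pursue a knee.

So I'll take χ from log10 P(f) = b − χ·log10 f for each volunteer and stage, and subtract the N2 value from the N3 value. A positive difference means a steeper decline in N3. I'll run the ordinary paired comparison and report the mean difference with its confidence interval.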